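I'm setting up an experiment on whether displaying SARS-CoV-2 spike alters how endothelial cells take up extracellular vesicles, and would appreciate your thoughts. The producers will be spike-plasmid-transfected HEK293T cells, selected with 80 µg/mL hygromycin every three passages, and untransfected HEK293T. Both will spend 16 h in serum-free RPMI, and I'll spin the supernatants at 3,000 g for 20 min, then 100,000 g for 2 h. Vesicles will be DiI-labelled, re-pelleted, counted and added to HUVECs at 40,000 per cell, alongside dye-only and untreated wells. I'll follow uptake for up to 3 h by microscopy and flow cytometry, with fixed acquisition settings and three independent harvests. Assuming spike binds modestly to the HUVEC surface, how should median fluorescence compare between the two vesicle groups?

HUVECs take up HEK293T vesicles without spike, so modest binding adds to an existing route. Holding vesicles at the surface longer should increase their chance of internalisation. Although 40,000 per cell sounds saturating, only a fraction will reach the monolayer within 3 h, leaving room for better capture to matter.

Transfection and selection could change vesicle size or surface composition. To erase the effect, these changes would have to oppose spike's contribution and be similar in size. With the same parental line, identical harvests and dosing by particle count, there is no particular reason to expect that. Similar size distributions and brightness per particle would support the comparison, and empty-vector producers would strengthen attribution of a small difference.

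DiI aggregates can also pellet with vesicles and compress the difference between groups. They would need to supply much of the signal to hide it, which identically processed dye-only wells should flag.

Median fluorescence should therefore rise in both groups and be modestly higher with spike vesicles, with both above dye-only and untreated wells. The exact ratio cannot be predicted. Flow cytometry will count bound and internalised vesicles together, so microscopy should establish how much of the increase is inside the cells.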